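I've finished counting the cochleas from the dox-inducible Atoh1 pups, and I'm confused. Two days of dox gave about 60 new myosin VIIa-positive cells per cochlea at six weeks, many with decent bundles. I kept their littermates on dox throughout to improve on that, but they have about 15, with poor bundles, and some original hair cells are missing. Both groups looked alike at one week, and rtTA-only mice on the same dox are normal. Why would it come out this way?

Most likely, keeping Atoh1 on stopped the hair cells maturing and eventually killed some. Atoh1 normally starts hair cell differentiation and is then downregulated over roughly the first postnatal week. Two days of dox mimics that pulse, whereas continuous dox overrides the shutoff, and persistent Atoh1 is known to damage hair cells.

That fits your groups looking alike at one week: both made new cells, and the difference arose during maturation. It also explains the missing original hair cells, provided your driver is active in them. The normal rtTA-only mice argue against dox or rtTA toxicity.

There are three routes to consider, likeliest first, and they can coexist:

- Hair cells stalled and died from sustained Atoh1. Look for persistent Atoh1, poor phalloidin-stained bundles and weak maturation markers, such as prestin in outer hair cells and vGlut3 in inner ones. A shorter pulse is the fix.
- Supporting cells were depleted or impaired, causing secondary hair cell loss. This becomes the best explanation for losing the originals if your driver is restricted to supporting cells. Count Sox2-positive, myosin VIIa-negative cells and check whether the gaps coincide with missing pillar or Deiters' cells. Shorter or sparser induction should help.
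- Some new cells reverted and lost myosin VIIa. This wouldn't explain the missing originals, so I'd only pursue it with lineage tracing if you find no evidence of death.

Start by staining any remaining tissue and checking where the transgene is expressed. Then compare two days, one week and continuous dox, collecting at one, two, three and six weeks. Rescue after withdrawal at one week would show that the later exposure does the harm. Do TUNEL or cleaved caspase-3 at the middle time points, since dying cells will probably have been cleared by six weeks. Compare matched cochlear regions, with each pup as your n.

For better yield, keep the two-day pulse and try starting earlier, or adding Gfi1 and Pou4f3 if you have the tools.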